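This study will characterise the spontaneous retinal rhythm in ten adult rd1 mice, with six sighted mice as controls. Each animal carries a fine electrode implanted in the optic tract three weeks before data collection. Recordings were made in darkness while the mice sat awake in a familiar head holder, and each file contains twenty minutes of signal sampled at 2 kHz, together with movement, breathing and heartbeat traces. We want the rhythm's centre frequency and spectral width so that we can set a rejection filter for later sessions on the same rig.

We will fit the spectra as recorded and set the filter directly from the fitted values. Such values can mislead when they are obtained under an anaesthetic that alters the retinal oscillator. Urethane, in particular, pulls the rd1 peak down to about 7-8 Hz and makes it much narrower than it is under ketamine/xylazine. These mice were awake and weeks past surgery, so no anaesthetic was acting, and no correction or repeat recording is needed.

Five-second epochs will be filtered at 1-45 Hz, and those containing movement or other artefacts will be discarded. We will average the remaining spectra for each mouse and model log power as an aperiodic background plus Gaussian peaks. The Gaussian mean will give the centre, and 2.355 times its standard deviation will give the full width at half maximum.

A peak will be accepted if it is absent from the sighted controls and does not follow breathing or heartbeat. The filter will sit at the median centre across mice, with the median width enlarged to cover the range of individual centres.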